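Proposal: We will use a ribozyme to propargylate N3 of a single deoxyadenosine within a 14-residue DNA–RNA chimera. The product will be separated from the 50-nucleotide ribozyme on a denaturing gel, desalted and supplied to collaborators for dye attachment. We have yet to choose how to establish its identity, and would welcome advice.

Review: Ribozyme carryover is the obvious concern, but strands so different in length separate easily.

I would look instead at the handling of a destabilised molecule, because a routine treatment can remove or exchange pieces it was never aimed at. Hydrochloric acid used to unmask a phenol can also strip bromine from an electron-rich ring, probably by reversing the bromination. Your gel workup could likewise alter the base, making successful alkylation look like failure.

In RNA, this adduct reads +38 Da crude and +28 Da after the gel, probably through ring opening (+56 Da) and formyl loss. I suspect the same here, and deoxyadenosine also gives a second product consistent with an abasic site. Measure intact masses of unmodified, crude and purified strands, searching for all three shifts and for base loss. Avoid relying on a digest's 260 nm trace, which can miss the +28 form. That form remains clickable, so finish with a biotin azide gel shift.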